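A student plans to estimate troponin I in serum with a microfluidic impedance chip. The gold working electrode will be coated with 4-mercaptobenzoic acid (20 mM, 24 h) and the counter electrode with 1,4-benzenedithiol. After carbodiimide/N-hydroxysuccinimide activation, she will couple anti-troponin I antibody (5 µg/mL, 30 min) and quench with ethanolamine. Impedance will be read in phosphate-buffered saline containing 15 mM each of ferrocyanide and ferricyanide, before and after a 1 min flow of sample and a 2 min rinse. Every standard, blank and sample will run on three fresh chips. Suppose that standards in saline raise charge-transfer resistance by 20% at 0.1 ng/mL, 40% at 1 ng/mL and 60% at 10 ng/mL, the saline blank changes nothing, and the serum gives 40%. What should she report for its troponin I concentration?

Reading 40% off the curve gives 1 ng/mL, but I first need to know whether serum and saline raise resistance for the same reason. The electrode only reports how easily ferrocyanide and ferricyanide reach the gold, and any adsorbed protein can obstruct them.

Serum contains roughly 70 mg/mL protein, about seventy million times the supposed troponin concentration. Could the short exposure still favour troponin? In one minute a protein diffuses roughly 80 µm, so 1 ng/mL delivers around 0.01 ng/cm², perhaps ten times more with flow. A protein monolayer is a few hundred ng/cm². Serum holds that much within about 50 nm of the surface, so exposed sites can fill within seconds while troponin is still trickling in.

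Would the coating prevent this? Mercaptobenzoic acid forms a thin, imperfect layer with little resistance to fouling, and 5 µg/mL antibody for 30 minutes is unlikely to cover it fully. Ethanolamine quenches reactive esters but does little to block adsorption. A two-minute rinse removes loose protein and leaves the firmly attached material. Even a residue of 1% of a monolayer would outweigh the captured troponin by tens to hundreds of times. I therefore think fouling could readily supply the whole 40%. The saline blank cannot reveal it, and three fresh chips would all foul similarly.

She should report a 40% resistance increase, with troponin I concentration undetermined. The signal is probably dominated by other serum proteins, and 1 ng/mL is not even a safe upper limit, because fouling can also mask binding. I would have her run troponin-free serum, and run the sample on chips carrying an irrelevant matched antibody. She should then add blocking or an antifouling layer, recalibrate in troponin-free serum, and check spike recovery. If she needs the concentration now, she should use a validated immunoassay.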